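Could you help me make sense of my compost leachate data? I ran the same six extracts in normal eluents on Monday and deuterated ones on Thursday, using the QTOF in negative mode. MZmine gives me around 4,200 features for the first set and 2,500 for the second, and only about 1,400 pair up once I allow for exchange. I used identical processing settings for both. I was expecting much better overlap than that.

My best bet is that Thursday's signal was weaker, as is common in deuterated eluents, so the same intensity thresholds discarded many small features. With 2,500 features, your best possible overlap was about 60% of Monday's list, and you have paired 56% of those available. Some loss is normal, and both totals include background, adducts and fragments. Treat the missing features and the failed pairing separately.

Start with 20 to 30 Monday features, covering a range of intensities and retention times, and find them by hand in Thursday's raw data. Allow steps of 1.00628 and a few minutes either way. Include zero shift, because a compound with one exchangeable hydrogen loses it on forming the negative ion.

If peaks are generally weaker, including internal standards, lower the noise level and minimum height in proportion, staying above the baseline, and use gap filling within each set. Check that the additive concentration matched and the spray was stable. If single peaks have become clusters, partial exchange is dividing the signal. Fresh, capped eluents, longer equilibration and reconstitution in deuterated solvent should help, although some polyphenols exchange partially at carbon regardless.

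If strong peaks are in the raw data but missing from the feature list, suspect the isotope filter. Deuterium and carbon-13 spacings differ by only 2.9 mDa, which a QTOF generally won't resolve, so MZmine can discard the fully exchanged peak as an isotope. Reprocess with that filter off. If they are listed but unpaired, check mass drift with known ions, allow ten or more exchanges for sugars and glycosides, and widen the retention tolerance. For unpaired peaks in a final methanol hold on C18, search back to about 2 min before the gradient ends, since surfactants with long apolar tails can elute up to about 10 min earlier in D2O/MeOD. Align each set separately before pairing.

Then judge the overlap using only features well above the blank and reproducibly detected. If most of the strongest few hundred pair, carry on with those. If strong ones are still missing, run a pooled extract in both eluents on the same day, which will separate an eluent effect from instrument drift or sample ageing.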